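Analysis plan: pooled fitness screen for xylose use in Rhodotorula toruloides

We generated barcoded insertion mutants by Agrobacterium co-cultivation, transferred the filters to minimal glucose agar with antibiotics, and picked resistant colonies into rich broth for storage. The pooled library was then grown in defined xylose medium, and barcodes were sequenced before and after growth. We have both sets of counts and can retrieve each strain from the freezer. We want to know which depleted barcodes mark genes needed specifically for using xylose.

Depletion will not be assigned to xylose metabolism until the strain has been grown alone on minimal glucose medium. The original selection does not establish that ability. Untransformed cells and bacteria on the filters may have fed auxotrophs, which need a nutrient they cannot make, and rich broth would have preserved them. This feeding is a proposed explanation, so we will measure nutritional defects directly.

Such strains would drop out of the pool whatever the sugar. Their share of hits is f × p / h, where f is their library frequency, p is their chance of being called depleted, and h is the overall hit rate. With p near one, a hypothetical frequency of 0.4% and a hit rate of 2% would make them a fifth of hits.

1. We will retrieve every hit, purify it from a single colony on rich agar, confirm that it is free of bacteria, and wash the cells.
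2. We will spot equal cell numbers, well apart and with the parent, on rich agar, selection agar without antibiotics, and xylose agar. Diameter and density will be scored after about a week.
3. We will also test sucrose, glycerol, ethanol and acetate as sole carbon sources.
4. Good growth only on rich agar will mark a candidate auxotroph. Weak growth everywhere will suggest a general defect, and failure on particular carbon sources a utilization defect.
5. Candidates will receive amino acids, vitamins and nucleobases, pooled and then singly, and any nitrate will be replaced with ammonium in a separate test. Rescue is needed because peroxisome mutants can resemble auxotrophs.
6. We will measure biomass in xylose broth and check whether supplements restore both growth and competitive fitness.

We will report counts for each class. Strains that fail specifically on xylose will go forward to complementation or independent deletion.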